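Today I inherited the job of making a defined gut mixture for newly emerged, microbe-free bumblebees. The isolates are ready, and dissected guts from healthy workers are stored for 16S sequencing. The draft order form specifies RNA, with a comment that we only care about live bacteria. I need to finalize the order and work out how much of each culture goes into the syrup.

I should order DNA sequencing for this recipe. I will be feeding numbers of cells, whereas RNA weights each cell by its ribosomes and could inflate the front-runner or promote a different one. With skewed proportions, even beneficial isolates might leave bees worse off than having none. I will bring the cultures to one viable density and give each a volume fraction equal to its mean DNA abundance over the chosen members' sum. Reports conflict, and bees may differ, so I will test survival and weight against both microbe-free and naturally colonized workers.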